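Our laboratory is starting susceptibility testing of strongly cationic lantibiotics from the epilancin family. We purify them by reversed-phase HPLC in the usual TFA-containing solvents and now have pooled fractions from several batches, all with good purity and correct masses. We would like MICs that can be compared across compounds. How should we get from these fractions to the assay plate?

Set aside four to five days to convert the peptides to chloride salts. Simply drying the fractions leaves trifluoroacetate on the basic residues, however often you redry from water. This can make an epilancin appear far less potent, even when the amount present has no direct effect on bacteria. Allowing for its weight, roughly 30% of the peptide's own, is no substitute for removal.

1. Add enough water for the fractions to freeze solid, then lyophilize them. Save a little of each new peptide for comparison.
2. Work out the acid volume. One equivalent of 2 mM HCl, in mL, is µmol of peptide × number of basic groups ÷ 2. About two equivalents per round is a reasonable guide.
3. Dissolve the solid in that volume of 2 mM HCl, which turns trifluoroacetate into volatile TFA. Much stronger acid puts dehydroamino acids at risk.
4. Freeze in liquid nitrogen and lyophilize overnight until dry.
5. **Complete at least three rounds of acid addition and drying.** Handle all batches alike, or differing residues may pass for structural effects.
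6. Now dissolve in sterile water and determine the concentration, since you will have changed the salt mass and lost some material.
7. Check integrity by mass spectrometry. Use ion chromatography or fluorine NMR to establish that trifluoroacetate is gone, which a correct mass cannot show.
8. Test twofold dilutions, from 20 to 0.01 µM for sensitive strains. Exchanged epilancin 15X should inhibit Staphylococcus carnosus near 0.16 µM in brain-heart infusion at 10⁵ CFU/mL after 18 hours at 37 °C.

Support for this practice rests on 15X, with no established mechanism or fold change, and it may not extend to unrelated peptides. Check your own compounds by assaying both salts in parallel at equal molarity, with replicates. One twofold difference is within assay noise.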